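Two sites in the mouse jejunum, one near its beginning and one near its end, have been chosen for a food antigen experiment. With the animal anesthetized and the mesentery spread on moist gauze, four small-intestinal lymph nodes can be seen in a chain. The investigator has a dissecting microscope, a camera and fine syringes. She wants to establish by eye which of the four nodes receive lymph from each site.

Start with what makes a node change color. Tracer is deposited in the wall, occupies some length of gut, enters the lymphatics there and travels downstream. The colored nodes thus reflect everywhere the tracer went, provided it entered lymphatics at all.

Two requirements follow. First, the tracer must stay near the needle. Evans blue and Chicago blue at 2% drain within minutes but spread along gut, vessels and nodes, exaggerating the overlap between sites. Second, some tracer must enter lymph promptly. India ink and graphite stay local without visibly draining, so a connected node looks unconnected.

Black Chinese calligraphy ink meets both requirements, staying compact while marking the node within seconds. This cannot be deduced from its color or carbon content, which India ink shares. It rests on qualitative observations of one brand of each, and the cause is untested. The procedure therefore begins with a check.

1. Test the calligraphy ink as supplied in the ileum. AMI is a brand known to work. Accept it if the deposit stays compact and a vessel and node darken within a minute.
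2. Expose the nodes and start recording before injecting, since arrival is fast. Use one site per mouse so that the source is unambiguous.
3. Insert a 29G needle horizontally, bevel up, and deliver 10 µl. A small subserosal pocket shows that you have avoided the lumen.
4. Follow the black vessel to its node and photograph at one minute.
5. If sound pockets give no drainage, replace the ink before doubting the anatomy.
6. Number the nodes from proximal to distal. Expect the first and second for the upper jejunum, and the third and fourth for the lower.
7. Confirm in separate mice by injecting fluorescent antigen at the same site and running flow cytometry after 24 hours. Labeled dendritic cells should appear only in the mapped nodes. Process each alone, because pooling can weaken the signal about fourfold.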